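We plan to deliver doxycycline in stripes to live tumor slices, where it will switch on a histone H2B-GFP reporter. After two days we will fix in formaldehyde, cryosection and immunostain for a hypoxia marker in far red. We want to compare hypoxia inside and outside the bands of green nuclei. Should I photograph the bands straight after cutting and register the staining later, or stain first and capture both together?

Whenever a pattern passes through several baths before being recorded, ask whether its signal can migrate and make negative neighbors look positive. Inactive genes in artificial membrane bubbles, for example, get copied alongside active neighbors, probably because a needed nucleotide leaks between them. In tumor sections, Hoechst or SYTOX Green can spread to every nucleus on wetting, apparently from residual dye, so those patterns need imaging dry.

That requires a fluorescent molecule able to move, and you have added no nuclear dye. Your fluorescence belongs to a histone fusion protein, crosslinked into chromatin. Any leftover doxycycline is irrelevant, because fixed cells cannot make new GFP.

Take your second option. Rehydrate, immunostain, mount and acquire both channels together, then draw the bands from the green channel.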